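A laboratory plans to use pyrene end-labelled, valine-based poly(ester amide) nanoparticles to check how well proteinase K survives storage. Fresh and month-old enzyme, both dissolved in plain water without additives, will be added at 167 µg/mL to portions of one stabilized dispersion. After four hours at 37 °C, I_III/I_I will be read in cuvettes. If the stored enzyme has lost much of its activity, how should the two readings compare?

Carry-over of a storage additive might be expected to disturb the probe, but neither solution contains any.

The weak point is the inference from a response at a fixed time to the strength of a catalyst. Where a response passes through a maximum, slowing the reaction postpones that maximum. Depending on when one looks, the weaker catalyst can then give a smaller signal, an equal one or a larger one.

With fresh enzyme, these particles peak at about one hour, so by four hours the ratio may have declined, possibly because fragments aggregate. Weakened enzyme should reach the peak later, and could be near it just when the reading is taken. The old stock might thus appear as good as the fresh, or better, and be kept in use. The two readings have no dependable order.

What can be predicted is the shape of the curve. The intact particles give about 0.61, which is nearly the value for pyrene in water. Hydrolysis lifts this to 0.67–0.69, and it can subside to about 0.65 after a peak that comes before degradation is finished.

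The laboratory should therefore record I(387)/I(376) before adding enzyme, then every few minutes, and then regularly until both curves flatten, with an enzyme-free control. It should plot the rise from baseline and compare times to the peak. Since grading enzyme stocks is a new use, a deliberately diluted fresh sample should be included, and ought to peak later. A similar delay with the stored stock would indicate lost activity.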